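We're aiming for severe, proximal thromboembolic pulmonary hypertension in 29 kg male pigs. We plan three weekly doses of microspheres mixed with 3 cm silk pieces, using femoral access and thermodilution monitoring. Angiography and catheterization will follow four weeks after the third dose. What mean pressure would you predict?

You are asking small objects to close wide channels. Moving fluid generally sweeps them onward into finer branches, and adding more need not shift the blockage upstream.

With your beads and short silk, I predict mostly peripheral obstruction and less than 40 mmHg. You would risk acute right ventricular failure for only mild chronic disease.

Use long silk by itself, with no beads, clot or drugs. It plugs the large arteries lastingly, probably because it tangles. Each week, flush in about 15–30 size 0 strands of 15 cm, singly, with saline. Treat left, then right, then left, leaving the right cranial lobe open. Halt once pressure exceeds 40, 45 and 50 mmHg in successive sessions, or earlier for reduced output, mean systemic pressure under 60 mmHg or complete occlusion. Deaths remain possible, but survivors should be near 50 mmHg at follow-up.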